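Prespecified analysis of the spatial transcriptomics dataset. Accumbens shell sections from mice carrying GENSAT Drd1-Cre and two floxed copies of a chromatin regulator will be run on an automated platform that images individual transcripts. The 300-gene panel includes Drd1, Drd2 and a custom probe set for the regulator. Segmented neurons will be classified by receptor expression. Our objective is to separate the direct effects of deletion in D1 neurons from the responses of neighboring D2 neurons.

Before any change is called a neighbor response, we must establish that D2 neurons still express the regulator. Under this driver, most can lose the targeted mRNA. Comparing D1 with D2 within a section cannot measure that loss, whatever the instrument.

1. Every run will include Cre-negative and germline-null tissue.
2. Probe binding sites will be mapped against the deletion, and surviving shortened transcripts sought by RT-PCR across it. With permissive calling, something like a fifth of null cells can register as expressing.
3. Detection cutoffs will be locked using the reference tissues, then applied with genotypes concealed.
4. Positive fractions will be converted to retention, (conditional − null) / (Cre-negative − null), separately for each neuron class.

The neighbor analysis will proceed if D1 retention approaches zero and D2 retention approaches one. If both fall, we will report transcript loss in both classes. Early Cre activity and indirect downregulation would each be possible explanations, and RNA counts cannot separate them. Little is known about how widely this occurs across alleles, so either outcome is plausible.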